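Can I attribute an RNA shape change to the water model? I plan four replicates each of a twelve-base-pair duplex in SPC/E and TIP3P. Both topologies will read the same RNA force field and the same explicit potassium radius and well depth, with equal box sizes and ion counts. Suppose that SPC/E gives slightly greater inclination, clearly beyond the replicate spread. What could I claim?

Best answer. Comparisons like this often hide a second variable, because selecting a solvent also selects its ions, and the solvent then gets credit for their work. With the customary pairings, SPC/E's potassium binds more at the major groove and phosphates and causes most of the added inclination. That is why people swap ion sets and count contacts.

This requires the ion parameters to differ between runs, and yours are identical. You have an ordinary one-variable comparison, so you can claim that changing the water model changes inclination for this duplex, force field and ion set. Any accompanying shift in ion binding is itself a consequence of changing the water. Go ahead as planned, average over the central eight pairs, and give the difference with its uncertainty.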